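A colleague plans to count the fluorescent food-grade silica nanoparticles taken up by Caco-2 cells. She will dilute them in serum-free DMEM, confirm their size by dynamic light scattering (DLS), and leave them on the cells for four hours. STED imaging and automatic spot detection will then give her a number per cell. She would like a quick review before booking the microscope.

I would change the medium. On A549 cells, serum-free exposure leaves micrometre-sized silica clumps despite good DLS results, and these saturate the STED detector and prevent counting. With 10% fetal bovine serum the spots are countable, in my view because adsorbed proteins stabilise the particles. Her silica and Caco-2 cells need not follow suit, so she should expose cells with and without serum and compare them at identical low-power confocal settings. If serum gives separate, unsaturated spots, she should book the STED session and report objects per cell in serum-containing DMEM.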